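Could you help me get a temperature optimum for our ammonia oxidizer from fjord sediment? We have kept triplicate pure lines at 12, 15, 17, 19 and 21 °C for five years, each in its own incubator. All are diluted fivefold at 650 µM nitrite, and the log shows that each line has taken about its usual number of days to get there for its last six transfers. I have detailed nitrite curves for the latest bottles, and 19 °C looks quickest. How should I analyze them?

Curves like yours arise as multiplying cells convert ammonium to nitrite, so nitrite climbs roughly exponentially until conditions become limiting. The ordinary comparison of slopes will answer your question.

That comparison can mislead when a cold-adapted strain has just been moved to a warmer incubator. It may start quickly and then slow over successive transfers, which is why an optimum needs steady rates across at least three passages. Your lines have lived at their test temperatures for five years, and their last six transfers came at steady intervals with the same dilution and endpoint. They are already growing at rates they can sustain.

For each bottle, plot ln(nitrite) against days and fit a line to the straight portion. The slope estimates the specific growth rate, and ln(2) divided by the slope gives the doubling time. Average the triplicates and show their spread. If 19 °C has the highest mean, report it as the optimum, or give a range if a neighbor is indistinguishable. You need no further cultures.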